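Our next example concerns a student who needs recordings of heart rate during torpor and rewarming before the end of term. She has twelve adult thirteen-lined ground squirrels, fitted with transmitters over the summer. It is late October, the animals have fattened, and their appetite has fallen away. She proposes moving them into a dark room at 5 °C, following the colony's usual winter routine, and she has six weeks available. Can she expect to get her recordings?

Recordings like these arise when an animal cools into torpor and periodically rewarms itself, so the schedule depends on what starts hibernation. In Syrian hamsters, which are facultative hibernators, plentiful food means waiting about three months, and stepping rations down after three weeks of cold and short days cuts that to one. But she has ground squirrels, whose annual rhythm has already prepared them to hibernate on their body fat. A hamster feeding schedule has no role here. She should follow the colony routine, monitor the animals, and expect torpor within days to weeks.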